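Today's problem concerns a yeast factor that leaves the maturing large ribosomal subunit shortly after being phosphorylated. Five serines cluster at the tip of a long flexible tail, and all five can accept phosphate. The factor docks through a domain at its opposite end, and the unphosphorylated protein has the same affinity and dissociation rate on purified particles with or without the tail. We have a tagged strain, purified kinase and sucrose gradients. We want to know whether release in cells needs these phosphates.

Recall when replacing an entire cluster can mislead us. If the serines also help hold a protein on its complex, extra substitutions may let it slip away without phosphorylation. The complete mutant then looks healthy although a partial mutant would be trapped. That warning comes from one protein, and the weaker binding was inferred, but it justifies building subsets at the outset wherever a cluster might make contacts.

Now look at our factor. Removing the whole tail changes neither how tightly it binds nor how quickly it comes off. These serines supply no grip for us to destroy. If their phosphates promote release, they presumably act another way, perhaps by recruiting a partner. So we take the ordinary route and change all five to alanine, which also covers the possibility that the sites are redundant.

First, put that allele at the native locus and confirm that the protein is made at its normal level. Second, incubate mutant and wild-type proteins with the purified kinase, to verify that we have removed the main targets. Third, compare growth with wild type and with the deletion, if it is viable. Fourth, run gradients and divide the factor's signal in the particle fractions by its total signal. Fifth, examine ribosomal RNA processing, because a real release block should both raise that bound fraction and stall later maturation.

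If the factor is retained, make the matching glutamate version and ask whether it relieves the defects, remembering that glutamate sometimes imitates phosphate poorly. You can also see whether overexpressing the alanine mutant inhibits wild-type cells. Subsets can follow if you want to know which sites matter.

If everything is normal and phosphorylation is gone, the reasonable reading is that release does not need these sites under our conditions. Depleting the kinase will then tell you whether it might act through another target.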